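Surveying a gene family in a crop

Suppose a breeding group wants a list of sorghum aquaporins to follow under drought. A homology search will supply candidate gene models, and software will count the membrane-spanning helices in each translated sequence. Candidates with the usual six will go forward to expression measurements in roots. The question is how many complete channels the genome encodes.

Every candidate belongs to one family, whereas predictor benchmarks average over many. Some high scorers miscount about half of one collection of human G protein-coupled receptors, although accuracy, and even rank order, varies between laboratories. Aquaporins therefore deserve their own check. Run three or four predictors through your pipeline on about 50 well-characterized aquaporins, accepting a tool only at roughly 90% agreement with no subfamily lagging. Until one qualifies, build the sorghum list from curated annotation where available, and otherwise from a consensus constrained by experimental evidence, such as CCTOP.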